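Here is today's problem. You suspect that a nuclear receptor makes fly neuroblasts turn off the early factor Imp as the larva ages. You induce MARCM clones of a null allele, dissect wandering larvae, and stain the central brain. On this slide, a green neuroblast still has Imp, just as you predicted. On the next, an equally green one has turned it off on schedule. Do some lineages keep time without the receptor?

Before you answer, tell me how you know that the second cell lacks the receptor. Green means that GAL80 is no longer doing its job. Recombination is one way to get there, but these neuroblasts also silence perfectly good tub-GAL80 and hand the silence down. You get a beautiful lineage that is still heterozygous. Depending on your insertion, that might be one clone in five.

So give yourself evidence that does not pass through GAL4. Stain for the receptor itself, or use an independently expressed marker beyond the FRT on the GAL80 arm, which a real clone will have lost. Hide Imp while you decide the genotypes. Then score the confirmed mutants, and tell your readers how many clones failed. You may never discard one just because it kept time.

You should also dissect matched siblings that had no heat shock. Average their neuroblast clones over all lobes, even the blank ones, and divide by the induced average. If that fraction resembles your fraction of punctual clones, every true mutant may have a broken clock.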